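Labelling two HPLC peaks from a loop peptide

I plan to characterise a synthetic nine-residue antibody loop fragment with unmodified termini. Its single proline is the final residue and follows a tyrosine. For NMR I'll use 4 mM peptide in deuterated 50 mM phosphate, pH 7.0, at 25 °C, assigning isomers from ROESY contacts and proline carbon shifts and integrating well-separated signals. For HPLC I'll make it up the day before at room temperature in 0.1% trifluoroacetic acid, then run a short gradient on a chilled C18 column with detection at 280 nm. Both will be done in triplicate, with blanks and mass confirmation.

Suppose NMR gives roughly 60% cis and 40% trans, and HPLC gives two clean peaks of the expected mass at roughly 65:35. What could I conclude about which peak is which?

It is tempting to match 65 with 60 and call the larger peak cis. Suppose we did, and were wrong despite clean blanks and correct masses. The step those checks cannot see is the assumption that both solutions hold the same equilibrium.

Our proline carries the free C-terminal carboxyl, with a pKa of roughly 3 to 3.5. At pH 7 it is charged, which favours cis. In 0.1% TFA, near pH 2, it is mostly protonated, which favours trans. Overnight standing gives ample time to re-equilibrate, since isomerisation takes minutes, and the chilled column then largely preserves the acidic ratio.

How large a shift would reverse our labels? Going from 60% to 35% cis requires a 2.8-fold change in equilibrium constant, only about 2.5 kJ/mol. That is an ordinary effect of protonating a terminal proline, even with the preceding tyrosine helping to stabilise cis.

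So we cannot assign the peaks by matching these ratios, and the 65% peak is more likely trans, with cis at 35%. To establish this, we should repeat the NMR in the HPLC sample solvent after overnight equilibration. We could also inject the pH 7 sample directly onto the cold column, where the cis peak should grow towards 60%.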